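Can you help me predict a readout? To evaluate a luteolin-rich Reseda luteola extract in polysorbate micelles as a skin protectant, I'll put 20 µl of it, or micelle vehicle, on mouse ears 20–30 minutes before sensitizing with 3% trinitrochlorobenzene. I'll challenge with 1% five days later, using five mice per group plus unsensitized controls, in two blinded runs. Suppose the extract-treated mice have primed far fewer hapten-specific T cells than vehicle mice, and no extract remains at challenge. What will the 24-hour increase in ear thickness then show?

Let's follow what makes the ear swell. At challenge, trinitrochlorobenzene modifies skin proteins and causes some direct irritation. That recruits the T cells primed five days earlier, which recognise the hapten and release cytokines such as interferon gamma, bringing in fluid and more leukocytes. With the extract gone, we expect both groups to receive essentially the same trigger, but one has far fewer cells to answer it.

Could the response saturate, so that even a few T cells give full swelling? They do amplify their effect by recruiting other cells, so we shouldn't expect thickness to be proportional to their number. But to erase the difference, the much smaller pool would still have to drive a maximal response. A single sensitization followed by a 1% challenge is a conventional regimen that normally reveals impaired priming, so that is unlikely.

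We should also consider swelling that needs no primed T cells. The 1% dose is somewhat irritating, and if we challenge the ears we sensitized, some inflammation from the 3% dose may linger. These would have to rival the specific response to obscure the comparison, whereas irritation is usually a minor fraction of it. Our unsensitized, challenged mice measure that floor, and measuring each ear immediately before challenge accounts for residual thickening.

So we predict a clearly smaller 24-hour increase in the extract-treated mice than in the vehicle mice, approaching the unsensitized controls but probably staying somewhat above them. The extract need not be present at challenge, because its effect is carried forward in the smaller T cell pool. We would read that as protection against sensitization, with suppression of an established allergy remaining a separate question.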